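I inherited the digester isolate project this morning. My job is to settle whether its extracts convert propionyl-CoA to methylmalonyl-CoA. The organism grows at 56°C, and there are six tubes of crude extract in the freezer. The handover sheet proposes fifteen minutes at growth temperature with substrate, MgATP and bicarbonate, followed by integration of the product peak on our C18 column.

Would that thioester last fifteen minutes? In extract this hot, simple hydrolysis could erase the peak before any succinate formed. I should spend my first tube on what would remain, which is methylmalonate.

I'll use [¹³C]bicarbonate, take three time points, and omit ATP and substrate in separate controls. Keeping samples away from hot acid, I'll dry them under nitrogen and silylate with MTBSTFA/dry acetonitrile (1:1, 70°C, half an hour). GC-MS standards will separate methylmalonate from succinate and give the natural 290/289 ratio. If excess m/z 290 climbs only with everything present, I have carboxylation.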